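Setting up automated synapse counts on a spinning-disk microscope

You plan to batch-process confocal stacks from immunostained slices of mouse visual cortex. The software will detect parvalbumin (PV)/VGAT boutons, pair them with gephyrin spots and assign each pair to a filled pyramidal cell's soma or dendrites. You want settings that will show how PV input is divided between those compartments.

The pairing step may discard real synapses unequally. In mouse barrel cortex array tomography, a gephyrin filter removes a fifth to a third of PV synapses from somata and nearer a tenth from dendrites, understating the somatic share. Some synapses recognizable by electron microscopy label poorly for gephyrin, though whether it is masked, sparse or absent remains open. Those rates are not established for your region or microscope, so begin as follows.

1. Turn off the filter and save gephyrin status as a column for every contact.
2. Stain PV, VGAT, gephyrin and GABA-A receptor α1 together.
3. Conceal the last two channels while selecting about 100 somatic and 100 dendritic contacts on one cell type.
4. Restore the channels and calculate each marker's missing fraction by compartment, since α1 may also fall short. Offset the channels to estimate accidental pairing.
5. Where gephyrin coverage differs, the first replacement to try is α1 less than 0.15 µm from the bouton, edge to edge in 3D.

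Run the batch with two outputs per compartment: all contacts, and those confirmed by receptor.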